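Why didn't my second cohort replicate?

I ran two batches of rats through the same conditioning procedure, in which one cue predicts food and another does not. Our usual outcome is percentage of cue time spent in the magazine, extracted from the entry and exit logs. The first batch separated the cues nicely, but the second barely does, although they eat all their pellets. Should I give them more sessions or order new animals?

What stands out is that both batches were judged only on how long they stayed. Cohorts given the same training can favor different responses, and rats that make quick repeated checks or simply approach earlier can discriminate well with little difference in time. Turning time into a ratio won't recover that information.

Go back to your logs first. Extract each trial's entry count, percentage time and reversed latency (cue length minus the delay to first entry). Trials with no activity get zeros, and rats already inside at onset need one consistent latency rule.

Give every rat its own table containing both cues and all sessions. Standardize each column, then fit a principal component analysis to that table without cue labels. Sign the first component so that higher means more approach, average its scores by cue and session, and test batch × cue and batch × cue × session in a mixed ANOVA.

Present the three original measures too. A batch gap in time that vanishes in the component suggests different response styles. One that remains better supports weaker discrimination, although combining measures may not remove every cohort difference.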